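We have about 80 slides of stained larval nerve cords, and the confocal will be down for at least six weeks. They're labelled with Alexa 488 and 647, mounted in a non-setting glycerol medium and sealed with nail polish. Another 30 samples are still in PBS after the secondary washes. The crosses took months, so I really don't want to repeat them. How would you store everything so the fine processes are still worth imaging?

Keep the slides flat, dark and at 4°C, and mount the other 30 samples now. Both dyes usually last well beyond six weeks in antifade glycerol, so you are unlikely to need those crosses again.

For the loose samples, I'd post-fix in 4% paraformaldehyde for 15 to 20 minutes at room temperature to hold the antibodies in place, then wash three times in PBS. Take them through 30%, 50% and 70% glycerol, about 15 minutes each, and mount with spacers. If you can't mount this week, keep them cold and dark in PBS with 0.02% sodium azide, though mounting is safer for faint processes.

Drying is the main risk to the slides, so patch any gaps in the polish now and inspect them every week or two. If the wait stretches to months, -20°C is good provided the medium permits it and stays liquid. Avoid frost-free freezers, and let the box warm before opening it.

Check which antifade you used, because Alexa 647 can lose brightness in Vectashield. If that's yours, use something like SlowFade Diamond for the remaining samples, but keep each comparison and its controls in the same medium.

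Try to borrow a confocal session for your most precious slides. When yours returns, image the faintest first, with controls alongside, since storage can affect intensity comparisons.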